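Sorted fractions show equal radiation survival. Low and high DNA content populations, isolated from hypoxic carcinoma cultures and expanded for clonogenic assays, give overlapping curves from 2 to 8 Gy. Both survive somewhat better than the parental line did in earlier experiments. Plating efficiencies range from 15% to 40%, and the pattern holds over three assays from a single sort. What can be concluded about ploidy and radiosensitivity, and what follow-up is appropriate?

These two expanded populations show no detectable difference in radiosensitivity, but that does not yet show that ploidy is irrelevant. The main uncertainty is whether they still differed in ploidy when irradiated. A high DNA gate includes diploid G2 cells, and polyploid cells are often outgrown. The low fraction may also have moved: sorting does not erase the exposure, and after severe hypoxia diploids can become tetraploid-like over several passages in normal oxygen, though your line may not. Three assays from one sort also amount to one biological replicate.

First, run DNA profiles and chromosome counts on both fractions at the passage assayed, alongside never-hypoxic cells and any early stocks to show whether either moved. If they have converged, repeat with minimal expansion or with several verified diploid and tetraploid clones. If they remain distinct, the negative result is credible for this sort.

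The apparent advantage over the parental line is only a lead, because historical comparisons are sensitive to serum, dosimetry and scoring. Perform three independent sorts, testing both fractions alongside parental cells, low and high normoxic fractions and unsorted hypoxia-exposed cells. Use the passage-matched normoxic diploids as your reference. Better survival in all the hypoxia-exposed groups would implicate the exposure, but would argue against ploidy only if the exposed low fraction was still diploid when irradiated.

Plating efficiencies of 15% to 40% are workable, but that spread could conceal a modest effect. Standardize harvest confluence and time from plating to irradiation, seed two densities per dose, and normalize each population to its own same-day unirradiated control. Allow slower colonies time to reach 50 cells, judging by cell number because polyploid cells are larger. Then compare linear-quadratic fits and report the dose ratio at 10% survival with its confidence interval.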